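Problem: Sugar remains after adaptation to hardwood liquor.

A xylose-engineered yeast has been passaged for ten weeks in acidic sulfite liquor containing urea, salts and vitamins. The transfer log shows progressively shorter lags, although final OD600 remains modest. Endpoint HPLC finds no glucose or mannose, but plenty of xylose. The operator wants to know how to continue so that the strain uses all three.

The usual response is more passages in the same medium, but cultures that stop before xylose are probably being selected only for survival and early growth. Xylose uptake follows hexose and acetate uptake, so growth must continue longer for selection to act on it.

To correct this, branch most lines into liquor with 10 g/L yeast extract, keeping a minority on minerals. Use a dilution where they grow readily. Reset OD600 to 0.1 or less each time, because large inocula mask poor tolerance. Transfer at the plateau once xylose consumption is confirmed, and increase liquor strength when lag and density no longer improve.

To verify the fix, return isolates from every line to concentrated liquor with production supplements. Some enriched isolates may now finish the xylose there, while others may barely grow. Keep those with the least xylose and most biomass, even if they start later. Growth on clean xylose is insufficient proof.

This remedy has limited support, and nitrogen shortage is unproven. If enriched cultures also stall, check aeration.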